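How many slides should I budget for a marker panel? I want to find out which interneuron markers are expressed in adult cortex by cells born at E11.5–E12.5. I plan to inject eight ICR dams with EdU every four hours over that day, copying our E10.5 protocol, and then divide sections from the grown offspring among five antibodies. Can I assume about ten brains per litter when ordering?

No, you could have almost none. Four-hourly EdU at E10.5–E11.5 lets over half of ICR pups grow up, but frequent injections one day later, probably at that spacing too, leave nearly all stillborn or abandoned. Your panel needs adults, so choose the schedule for survival. Give four intraperitoneal injections of 15 mg/kg each, six hours apart, across E11.5–E12.5, with noon on plug day as E0.5. That produces adults, though the yield per litter isn't established. Switch schedules now, and order slides once you have counted the weanlings.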